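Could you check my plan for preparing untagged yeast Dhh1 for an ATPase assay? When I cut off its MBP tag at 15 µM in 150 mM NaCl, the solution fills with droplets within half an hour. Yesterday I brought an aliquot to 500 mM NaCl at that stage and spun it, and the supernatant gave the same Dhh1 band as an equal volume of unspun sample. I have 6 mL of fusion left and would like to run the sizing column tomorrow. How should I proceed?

Droplets like these appear because removing a solubility tag lets weak contacts between protein molecules pull them into a dense phase. That phase sediments, so the band left after a spin tells you how much protein is dissolved.

Raising the salt and spinning fails when those contacts survive ionic screening. Yeast Edc3 and Pat1 behave this way and condense even below 1 µM, so they call for an arginine screen and early addition. Your supernatant, however, matched the unspun sample at 500 mM NaCl. Salt dissolves your condensates, and you can go ahead with it.

Cleave at 15 µM as before, and bring the reaction to 500 mM NaCl at the same stage as in your test, since older droplets can be harder to dissolve. Spin, and load the supernatant onto a column equilibrated at that salt concentration. Keep the pellet until the gel confirms recovery. Dilute into assay buffer just before use, give the controls the same residual salt, and check that the elution profile shows no substantial aggregate peak.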